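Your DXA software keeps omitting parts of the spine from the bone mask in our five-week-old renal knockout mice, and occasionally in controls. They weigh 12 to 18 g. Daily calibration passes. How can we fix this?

Most likely, these small, poorly mineralized vertebrae fall below the bone detection threshold, which the calibration phantom doesn't test. Compare the raw image with the mask first.

- If the vertebrae are faint but visible, lower the threshold or edit the mask, where your version allows. Reanalyze every animal blind, using one rule.
- If the gaps move on rescanning, improve positioning and anesthesia. Tape the mouse prone and straight, and use the finest scan mode.
- If the same levels always disappear or look misshapen, get a radiograph or microCT, because the defect may be real.

Don't use the affected values meanwhile, since dropping faint bone understates mineral content and can inflate BMD. If masking stays unreliable, send the raw files to the manufacturer and use microCT or ash weight.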